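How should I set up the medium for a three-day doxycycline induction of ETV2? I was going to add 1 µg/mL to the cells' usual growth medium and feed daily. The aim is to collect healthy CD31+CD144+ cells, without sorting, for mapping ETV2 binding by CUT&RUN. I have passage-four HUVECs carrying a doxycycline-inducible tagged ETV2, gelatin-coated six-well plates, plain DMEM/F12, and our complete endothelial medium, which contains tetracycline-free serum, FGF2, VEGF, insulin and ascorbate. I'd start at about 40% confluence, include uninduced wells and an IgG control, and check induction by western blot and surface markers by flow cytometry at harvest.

Passage-four HUVECs are already endothelial and should be almost uniformly positive for CD31 and CD144 before any doxycycline is added. The medium only has to keep them healthy for three days while the tagged protein is expressed.

Familiar ETV2 induction recipes were built to convert pluripotent cells or fibroblasts. There, the usual growth medium may sustain the starting identity or fail to support the emerging endothelium, so switching medium matters, and incomplete conversion can make sorting necessary. Does either problem arise here? Your usual medium already supports the identity you want, with serum, FGF2 and VEGF, and there is no unconverted population to remove. Plain DMEM/F12 would withdraw that support and invite apoptosis, whose fragmented DNA raises CUT&RUN background.

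Could the complete medium interfere with induction? Tetracycline contamination could activate the uninduced wells, but your serum rules that out. Doxycycline at 1 µg/mL is a conventional dose, generally tolerated over this period, and daily feeding replaces what decays. VEGF does influence ETS factors and endothelial chromatin, but it is present in both conditions and is part of the cell state you intend to map.

Will the cells outgrow the wells? From 40%, they may reach confluence by harvest, but HUVECs normally form a contact-inhibited monolayer, and on gelatin with daily feeding they should remain healthy. Forced ETV2 may shift them towards a more immature vascular state, though it is unlikely to erase their endothelial markers, and your flow cytometry would reveal it if it did.

Since those markers are present from the start, they cannot demonstrate induction. The western blot does that job, while the uninduced wells and IgG cover leaky expression and nonspecific background. I see no gap that calls for a pilot or another control.

Go ahead with complete endothelial medium plus 1 µg/mL doxycycline, replace it daily, feed the uninduced wells on the same schedule, and harvest unsorted on day three.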